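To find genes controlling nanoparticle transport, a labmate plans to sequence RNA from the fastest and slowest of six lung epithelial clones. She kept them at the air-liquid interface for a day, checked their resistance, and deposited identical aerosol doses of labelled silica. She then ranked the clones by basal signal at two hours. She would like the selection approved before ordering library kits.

Hold the order, because she may have ranked fluid accumulation. Clones under deeper surface liquid meet more dilute silica arriving from farther away, so sequencing could highlight fluid regulation instead of transport.

She should collect each clone's liquid from unwashed spares at dosing time. Multiplying µL per cm² by ten gives depth in µm, although below roughly 10 µm she needs imaging. After adding the aerosol's depth, she should rerun, measuring apical washes, cells and basal medium individually at two and 24 hours. Depth's influence remains uncertain, so she should sequence once the ranking holds with depths equalized and resistance reconfirmed.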